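Detection often needs just one resilient feature, which may persist when the rest of a specimen is ruined.

Alkaline extraction of tuberculosis cultures separates DNA strands, although the enzyme that prepares sequencing libraries requires paired ones. Some alkaline kits nevertheless give good libraries after clean-up. Enough usable DNA persists or re-forms, by an unknown route.

Similarly, collagenase chops collagen IV into pieces that routine mass spectrometry searches overlook. Yet this protein stays prominent in digests of basement membranes, the sheets beneath tissues, probably because its resistant ends supply strong signals.

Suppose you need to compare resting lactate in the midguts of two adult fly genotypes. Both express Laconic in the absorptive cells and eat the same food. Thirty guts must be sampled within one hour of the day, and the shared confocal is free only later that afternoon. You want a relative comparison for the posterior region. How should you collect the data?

Bridging the wait means killing the tissue, but killing need not erase what a detector reads. Fixative corresponds to the alkali or collagenase, and the surviving feature is possibly the sensor's conformation. Rejecting it untested could cost you synchronised sampling.

In adult mushroom bodies, Laconic and Pyronic still show resting genotype differences after brief cold fixation, so live imaging is optional. The gut is unvalidated, so begin with a pilot.

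1. Dissect spare guts in PBS, and bathe them in either 40 mM lactate or PBS alone.
2. Fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes. Rinse, mount identically and wait as long as the real samples will.
3. Measure background-corrected YFP/CFP. Lactate should lower it. If it does not, arrange live imaging.
4. If the shift is clear, process both genotypes the same way, with short, equal dissection delays. Take one posterior value per gut, and read a higher ratio as less lactate.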